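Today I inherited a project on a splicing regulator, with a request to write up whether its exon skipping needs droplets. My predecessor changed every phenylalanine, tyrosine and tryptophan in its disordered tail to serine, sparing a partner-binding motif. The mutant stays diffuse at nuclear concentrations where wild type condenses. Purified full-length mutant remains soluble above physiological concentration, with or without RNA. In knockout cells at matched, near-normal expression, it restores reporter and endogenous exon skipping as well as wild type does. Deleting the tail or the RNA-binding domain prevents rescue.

My first thought is whether such a broad substitution can be interpreted. It causes trouble when the mutant loses activity, because aromatics outside known motifs can have other jobs. In TDP43, the tryptophans flanking the helix support skipping even though droplets form without them. Removing every aromatic there makes condensation look necessary, and it takes a phenylalanine-only mutant to separate the two properties.

Here, though, the broad mutant rescues fully. There is no lost activity to misattribute, so splitting the substitution by residue type would not change the answer. The deletion controls show that the assay can detect a defect, matched expression rules out compensation by extra protein, and the endogenous exons agree with the reporter.

I will use the existing mutant and take the result at face value. My figure will show skipping against protein abundance beside the condensation data. I will write that detectable condensation is not required for these skipping events in this cell line, adding that submicroscopic assemblies, small efficiency effects and other functions remain possible.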